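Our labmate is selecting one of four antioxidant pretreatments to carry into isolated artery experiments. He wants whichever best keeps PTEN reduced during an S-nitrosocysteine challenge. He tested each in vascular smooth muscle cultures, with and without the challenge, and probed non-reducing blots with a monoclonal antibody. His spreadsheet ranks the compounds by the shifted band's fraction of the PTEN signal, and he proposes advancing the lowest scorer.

This ranking could reward a compound that protects nothing. After S-nitrosocysteine, oxidized PTEN may give almost no antibody signal, so a lane can lose most of its reduced protein and still show a tiny shifted fraction.

Rank the compounds by how much reduced PTEN survives. Obtain R by dividing that band by the lane's total-protein stain. For each pretreatment and the solvent control, calculate **100 × (1 − R_challenged/R_unchallenged)**. The best candidate has the smallest loss without lowering unchallenged PTEN.

Before committing arteries, verify that the losses reflect oxidation. Take three aliquots of each lysate, with residual alkylator removed, and give them vehicle, 20 mM DTT, or 20 mM ascorbate for 30 minutes at 25°C away from light. Quench using non-reducing loading buffer containing 100 mM maleimide, then blot together. DTT should erase the difference between challenged and unchallenged samples. Ascorbate that works on an S-nitrosothiol standard but leaves this difference intact supports a disulfide.

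Other antibodies may not share this weakness. His original ranking stands if the two bands consistently add up to the DTT signal.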